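A hasty reader of a flat fluorescence trace might declare an enzyme inactive. In one ornithine decarboxylase assay, the product is detected when it expels a dye from a molecular cage. But DMSO, the solvent for test compounds, also binds the cage weakly, and at routine levels has already expelled most of the dye. In general, a minor interaction becomes a major one when an ingredient is sufficiently abundant.

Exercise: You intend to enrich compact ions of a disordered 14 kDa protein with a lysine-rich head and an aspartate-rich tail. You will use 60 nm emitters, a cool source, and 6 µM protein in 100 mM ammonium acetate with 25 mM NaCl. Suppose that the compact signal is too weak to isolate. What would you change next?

Solution: Compare the amounts. The supporting salts exceed the protein some twenty-thousandfold, enough for weak effects to dominate. They correspond to DMSO, while the head's attraction to the tail corresponds to the cage's hold on the dye. The salts screen that attraction, so the chain opens before spraying. You might wrongly decide that it seldom compacts.

The match has a limit. DMSO competes for one site, and changing the solvent removes the problem. Screening comes from all dissolved ions, so replacing NaCl with more ammonium acetate will not cure it.

Lower the total ionic strength, now 125 mM, by exchanging into 20 mM ammonium acetate alone. Higher ionic strength drives this kind of protein towards extended, highly charged ions, and any compaction by sodium adducts is too slight to compensate. Leave the emitter size and source unchanged, survey mobility across all charge states, and isolate an intense, low-charge ion from the compact family.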